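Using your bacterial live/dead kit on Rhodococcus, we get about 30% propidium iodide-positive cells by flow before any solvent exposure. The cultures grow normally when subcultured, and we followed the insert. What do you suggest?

The likeliest explanation is that the staining overestimates death, since general kit conditions often need adjusting for Rhodococcus. Normal subculture doesn't prove that, though, because a culture with 70% live cells would also regrow well.

We suggest checking these in order:

1. Look for clumps in your existing files. Rhodococcus is hydrophobic, and one dead cell can make a whole aggregate positive. If the positives have high scatter or pulse width, grow with about 0.05% Tween 80, vortex, let clumps settle and gate on singlets. Check that the detergent doesn't alter solvent sensitivity.
2. Titrate the propidium iodide. Try the recommended concentration, then a half, a quarter and a tenth of it, with about a million cells per mL for 15 minutes in the dark. Choose the lowest that still clearly separates killed cells. If your kit includes SYTO 9, use single-stained controls to correct its spillover into the red channel.
3. Compare growth stages and handling. Old cultures accumulate dead cells and extracellular DNA, while some actively growing bacteria take up the dye transiently. Hard spins and water washes can add damage, so try diluting directly into filtered 0.85% saline.

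The quickest test is to run that titration on untreated cells, killed cells (70% isopropanol for 30 to 60 minutes, then washed) and a 50:50 mixture. Positives that are dimmer than the killed cells and disappear with less dye suggest overstaining. Single cells as bright as the killed control are more likely to be damaged, and a look under the fluorescence microscope will confirm whether they really are single.

If the background persists, use plate counts as your survival measure and report staining as membrane permeability against a matched untreated control. When you begin exposures, wash out the solvent before staining, treating the controls identically, and plate a few doses, since solvents can make membranes leaky without killing the cells.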